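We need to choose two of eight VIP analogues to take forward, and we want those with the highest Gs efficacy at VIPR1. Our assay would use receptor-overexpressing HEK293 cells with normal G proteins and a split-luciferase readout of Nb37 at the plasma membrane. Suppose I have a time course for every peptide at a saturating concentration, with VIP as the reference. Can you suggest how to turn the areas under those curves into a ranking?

These curves arise when Nb37 gathers at the membrane and brings two luciferase fragments together. The light reports the sensor's arrival, whatever caused it. VIPR1 activates Gq/11 as well as Gs, and in your system part of the Nb37 response depends on Gq/11. An analogue that drives that pathway strongly could therefore outrank a better Gs agonist. Dividing by VIP won't repair this, because the peptides need not share the same balance of pathways.

Collect the ranking data as follows.

1. Assign every peptide, VIP and vehicle to two sets of wells. Treat one set with the Gq/11 inhibitor YM-254890 at 1 µM and the other with 0.1% DMSO, for 30 minutes at 37 °C. Maintain both treatments until the last reading.
2. Verify on the same day that the inhibitor suppresses a known Gq/11 response.
3. Measure at 30-second intervals through 5 minutes of baseline and 30 minutes of stimulation.
4. Express each well relative to its own baseline, and subtract the corresponding vehicle curve.
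5. Inspect each pair from beginning to end. A brief early difference can be hidden in a total area.
6. Integrate the inhibited curves over the same window. Calculate relative Gs response as 100 × analogue area ÷ VIP area, with both areas measured under inhibitor.

This ranking leaves out any genuine influence of Gq/11 on Gs. Also, treat DMSO minus inhibitor as only a rough guide to the Gq/11 component, since simple addition of the two signals is unproven. If your choice turns on that lost portion, repeat the relevant peptides in Gαs/olf knockout cells. A portion that survives there is independent of Gs, while one that vanishes points to crosstalk.

Report both sets of curves, and advance the two analogues that rank highest with YM-254890 present.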